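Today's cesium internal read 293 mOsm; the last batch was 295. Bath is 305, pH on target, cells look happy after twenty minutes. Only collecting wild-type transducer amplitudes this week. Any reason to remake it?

No, keep using it. A 2 mOsm difference is within the ordinary repeatability of most osmometers, and 293 against a bath of 305 is a normal gap for whole-cell recording. With the pH on target and cells healthy at twenty minutes, there's no reason to expect different transducer amplitudes.

Note the batch and reading with your recordings, and carry on collecting.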